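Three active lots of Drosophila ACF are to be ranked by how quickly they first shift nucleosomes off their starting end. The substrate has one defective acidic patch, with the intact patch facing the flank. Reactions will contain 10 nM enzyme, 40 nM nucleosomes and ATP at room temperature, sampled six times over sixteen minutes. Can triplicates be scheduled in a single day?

A brief assay of an impaired substrate raises the possibility that something slow will be written off as absent. Plasmid rescue of a bacterial mutant in bean leaves, for instance, can be missed by an early harvest. These nucleosomes do have a late phase: with limiting ACF, they pass from the center toward the far end overnight or longer. Finding their destination would require about 90 hours and an excess-enzyme reaction.

That error, however, needs a claim about the eventual outcome. This ranking concerns initial departure, which nothing happening the next day can alter.

One day is therefore enough. Run three blocks, each containing all three lots in random order and a no-ATP control. Measure the shifted fraction of each lane, fit the initial linear rise, and compare slopes across lots.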